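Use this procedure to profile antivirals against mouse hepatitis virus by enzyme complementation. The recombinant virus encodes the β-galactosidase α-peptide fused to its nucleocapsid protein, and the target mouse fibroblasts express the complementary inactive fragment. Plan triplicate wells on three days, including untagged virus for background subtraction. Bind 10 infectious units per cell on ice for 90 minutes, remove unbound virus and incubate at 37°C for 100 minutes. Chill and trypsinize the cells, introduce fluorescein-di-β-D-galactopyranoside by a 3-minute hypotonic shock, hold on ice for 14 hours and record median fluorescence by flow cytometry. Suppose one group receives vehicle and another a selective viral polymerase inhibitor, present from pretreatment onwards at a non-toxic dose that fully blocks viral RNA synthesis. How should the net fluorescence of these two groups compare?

If this assay gave me a wrong answer with clean controls, where would it have gone astray? Untagged virus tells me about cellular background, but it cannot distinguish tagged nucleocapsid delivered by virions from tagged nucleocapsid made afterwards. If new protein contributed much, a polymerase inhibitor would lower the signal and I could mistake it for an entry blocker.

So I need to know how much can be made in 100 minutes. The virus must first be internalized and fuse, which takes tens of minutes. Its genome must then be translated into replicase, which has to be processed and assembled, make negative strands and transcribe the subgenomic message for nucleocapsid. The incoming genome is not an efficient template for translating that protein directly. Substantial nucleocapsid accumulation therefore takes roughly three hours or more. Meanwhile, each fusing virion delivers very roughly a thousand ready-made copies, and I have applied ten infectious units per cell. To shift the comparison appreciably, new synthesis would have to add thousands of copies per cell almost as soon as transcription begins. I expect it to be a minor contribution at most.

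Could the 14-hour hold supply the missing time? On ice, viral transcription, translation and further fusion are effectively stopped. Enzyme that has already been complemented slowly cleaves the substrate, and the cold helps retain fluorescein in the cells. That wait develops the signal without extending the infection.

I therefore expect about the same net fluorescence in the vehicle and inhibitor groups, both clearly above the untagged background. The readout reports delivery of incoming nucleocapsid to the cytosol, which does not require viral RNA synthesis. A fully effective polymerase inhibitor will look inactive here, and showing its antiviral effect requires a later readout such as viral RNA or yield.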